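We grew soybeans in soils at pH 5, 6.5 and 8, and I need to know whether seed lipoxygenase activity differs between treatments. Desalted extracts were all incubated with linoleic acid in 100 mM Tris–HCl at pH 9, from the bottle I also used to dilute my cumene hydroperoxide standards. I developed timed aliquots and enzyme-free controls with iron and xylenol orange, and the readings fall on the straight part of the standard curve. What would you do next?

I would go straight to the usual calculation. Take (sample absorbance − control absorbance) / standard slope, find each initial rate, and compare treatments per milligram of protein.

This assay can mislead when the liquids being tested differ in buffer or pH, because equal hydroperoxide concentrations then develop unequal color and each condition needs its own standards. Here, only the soil varied in pH. Your reactions and standards share one bottle of Tris, and the substrate is the same throughout, so a common calibration gives a fair comparison.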